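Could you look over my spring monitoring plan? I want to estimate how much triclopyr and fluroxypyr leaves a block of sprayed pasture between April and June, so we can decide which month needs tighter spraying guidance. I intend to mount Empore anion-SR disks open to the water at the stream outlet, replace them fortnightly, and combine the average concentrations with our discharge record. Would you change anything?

Your monthly estimates depend on sound averages, so I would make two changes.

First, cover every disk with a 0.2 µm polyethersulphone membrane. Left bare, disks can start to weaken about a week into river-water exposure and become difficult to process. They can also approach equilibrium earlier and give more scattered results. The membrane holds back almost none of your herbicides and introduces no noticeable lag.

Second, let fluroxypyr set the schedule. In fast-moving water at around 17 °C, it can get halfway to equilibrium on a covered disk in about six days, although uptake stays nearly linear for about ten. A fortnight is too long to rely on for its average.

Is the cover certain to prevent damage? No. Covered samplers are usable for about two weeks, but the weakening is known only anecdotally from laboratory exposure, and nobody knows its cause. Inspect your first retrievals, and if they have weakened, shorten the exposure and review your conditioning and disk lot. Start in April with covered disks, changed weekly.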